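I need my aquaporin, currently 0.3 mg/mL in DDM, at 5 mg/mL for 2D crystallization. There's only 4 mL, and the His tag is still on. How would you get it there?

I'd rebind it to a small nickel column and elute in a minimal volume, because that concentrates the protein without piling up DDM, which would hamper 2D crystallization. You have 1.2 mg, so expect about 150 to 200 µL at 5 mg/mL after losses.

- Make sure the sample has no EDTA and no more than about 20 mM imidazole, then bind to 50 to 100 µL of Ni-NTA for an hour or two at 4 °C.
- Pack it into a small spin column and wash with buffer containing 0.02 to 0.03% DDM.
- Elute with 300 to 500 mM imidazole in that buffer, in 50 µL steps with five minutes' incubation each.
- Read A280 against elution buffer and pool only the strongest fractions. The crystallization dialysis will remove the imidazole.

If the pool falls short, finish in a 0.5 mL, 50 kDa polyethersulfone (PES) concentrator such as a Vivaspin, which should retain the tetramer while letting dilute free DDM through. A 100 kDa device is another option. You can also do the whole job that way if the tag binds poorly, using short spins and mixing between them. Some DDM may still accumulate as the protein gets concentrated, so assay the final sample if you can. Avoid 50 kDa regenerated cellulose (Amicon) and 30 kDa devices of either material, which retain much more.

Spin out aggregates and remeasure before setting your lipid-to-protein ratios. If 5 mg/mL is just the stock concentration, a little less may do, since trials usually run at about 1 mg/mL.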